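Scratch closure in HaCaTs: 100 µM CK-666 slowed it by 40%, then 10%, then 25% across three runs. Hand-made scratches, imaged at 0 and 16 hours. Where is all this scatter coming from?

Most likely it comes from the scratches themselves. Hand-made wounds vary in width, which changes percent closure even at identical migration speeds. Reanalyse your images as area closed per unit wound length. If the runs converge, that was it.

Next, check whether controls had nearly closed by 16 hours, since treated cells then catch up and the effect shrinks. Otherwise, suspect differences in confluence or proliferation.

Next time, seed equal numbers, scratch one day after confluence, and use 1% serum to limit division. Run three wells per condition with matched DMSO and a fresh CK-666 aliquot. Image marked positions every four hours and compare rates while the gaps are open. If widths still vary, switch to silicone inserts with a 500 µm gap.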